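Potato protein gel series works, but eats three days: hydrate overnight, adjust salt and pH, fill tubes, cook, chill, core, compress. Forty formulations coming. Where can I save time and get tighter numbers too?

I'd drop the coring and overlap batches, since coring adds both labour and scatter.

1. Hydrate one concentrated stock per batch, then adjust salt, pH and final weight in portions. Try two hours' hydration against overnight, and switch if the gels match.
2. Degas, then cast in lightly oiled, sealed syringe barrels with the tips cut off, about 20 mm wide.
3. Cook racks together with fixed timing, cool in ice water and refrigerate overnight.
4. Push the gels out, trim to 20 mm in a wire jig and compress at one temperature.

Run ten randomised formulations daily, plus a reference, testing yesterday's while today's cook. That's about a week per replicate. If the forty are combinations of salt, pH and concentration, a response surface design could roughly halve them.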